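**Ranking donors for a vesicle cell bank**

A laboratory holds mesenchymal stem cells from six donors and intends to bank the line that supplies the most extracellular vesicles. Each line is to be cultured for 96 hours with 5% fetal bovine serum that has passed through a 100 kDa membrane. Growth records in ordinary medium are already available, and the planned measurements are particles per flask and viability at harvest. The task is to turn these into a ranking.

A useful ranking requires a collection medium in which the lines grow normally. Serum filtered at 100 kDa may keep little more than a tenth of its protein, and it loses substantial growth factor activity. The apparent winner may simply be the donor that best tolerates deprivation. Viability will not reliably expose this, and doubling the serum may not correct it.

Deplete the serum with polyethylene glycol (PEG), which removes particles about as thoroughly and preserves around half the protein. Add one part sterile 50% w/v PEG 6000 to four parts serum, chill overnight at 4°C, and pellet the precipitate at 1,500 × g for 30 minutes. Sterile-filter the liquid above it and supplement the medium at 5%.

Because experience with this preparation is limited, confirm each donor's 96-hour increase in cell number against 4% untreated serum, which matches the dilution. Then subtract the particle count of identically handled cell-free medium from each harvest and rank the differences. Report cell numbers alongside them, and treat the yields as estimates, since counts also include lipoproteins and aggregates.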